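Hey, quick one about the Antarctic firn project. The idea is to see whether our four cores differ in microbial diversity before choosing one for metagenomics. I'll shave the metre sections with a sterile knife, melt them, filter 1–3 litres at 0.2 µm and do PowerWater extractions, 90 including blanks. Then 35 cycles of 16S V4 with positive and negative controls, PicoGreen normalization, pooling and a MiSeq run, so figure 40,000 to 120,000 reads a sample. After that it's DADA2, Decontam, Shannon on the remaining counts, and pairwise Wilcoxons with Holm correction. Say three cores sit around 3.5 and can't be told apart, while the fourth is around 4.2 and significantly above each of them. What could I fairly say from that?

A gap of 0.7 is sizeable. Assuming natural logs, Shannon values of 3.5 and 4.2 correspond to about 33 and 67 equally abundant sequence variants, so an artefact would have to double the effective diversity.

Your threefold range in read depth is unlikely to do that. Deeper sequencing finds more rare variants, but these contribute little to Shannon, which should level off well below 40,000 reads for communities like these. Using unrarefied counts would matter only if filtering left some samples with very few reads.

Contamination deserves a look because firn has little biomass and you are running 35 cycles. Paring, blanks and Decontam address it sensibly, though, and leftover contaminants would need to make up a substantial share of reads consistently across one core to produce this gap. I'd only suspect that if the fourth core resembled the blanks or had been processed as its own batch.

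Neighbouring sections may also resemble each other, making the Wilcoxon p-values somewhat optimistic. That wouldn't erase a shift running through most of a core, but it does mean your comparison describes these cores rather than the whole sites around them.

You could fairly say that the fourth core has higher 16S Shannon diversity than each of the others, at about twice the effective number of variants, and that no difference was detected among the other three, which doesn't prove them equal. The increase could reflect richness, evenness or both, and doesn't establish greater activity or functional diversity. If you want the most diverse community for metagenomics, the fourth core is the reasonable choice, provided it yields enough DNA.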